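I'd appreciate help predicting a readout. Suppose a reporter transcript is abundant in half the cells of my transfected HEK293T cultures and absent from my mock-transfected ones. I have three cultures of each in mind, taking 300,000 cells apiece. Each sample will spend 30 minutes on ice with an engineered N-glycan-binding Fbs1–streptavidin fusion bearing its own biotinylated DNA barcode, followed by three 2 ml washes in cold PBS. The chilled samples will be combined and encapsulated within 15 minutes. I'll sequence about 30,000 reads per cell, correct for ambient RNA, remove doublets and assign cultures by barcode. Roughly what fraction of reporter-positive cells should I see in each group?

The readout combines two measurements in each droplet: reporter sequences decide whether a cell is positive, and the most abundant barcode decides its culture. If the reporter were not expressed at all, both groups should read near zero. With expression present, the main ways to distort the result are for barcodes or reporter RNA to reach the wrong cells.

Barcode transfer deserves consideration because lectin binding is reversible, and all six cultures offer the same N-glycans. Complete mixing would push both groups towards 25% positive. However, streptavidin is tetrameric, so the fusion can hold several glycans at once on a densely glycosylated surface, and the biotin linkage is effectively permanent on this timescale. Three washes remove most free reagent, and any released afterwards is diluted and shared among all the cells. To reverse an assignment, a foreign barcode would have to rival the cell's original label. Fifteen cold minutes should produce only a minor background.

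Reporter RNA from broken cells could also enter droplets containing mock cells. Because the transcript is abundant, calling any cell with one reporter molecule positive could give an appreciable false signal. True expressers should nevertheless carry far more, so ambient correction and a threshold above the empty-droplet background should separate them. Doublets joining a mock cell to a transfected one carry two barcodes and will mostly be removed.

Signal could instead be hidden by dropout, but at 30,000 reads per cell an abundant transcript should rarely be missed, provided it is captured by the library chemistry and its sequence is included in the alignment reference.

The expected result is therefore about 50% reporter-positive cells in each transfected culture and close to zero in each mock culture, with residual false positives of roughly 1% or less.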